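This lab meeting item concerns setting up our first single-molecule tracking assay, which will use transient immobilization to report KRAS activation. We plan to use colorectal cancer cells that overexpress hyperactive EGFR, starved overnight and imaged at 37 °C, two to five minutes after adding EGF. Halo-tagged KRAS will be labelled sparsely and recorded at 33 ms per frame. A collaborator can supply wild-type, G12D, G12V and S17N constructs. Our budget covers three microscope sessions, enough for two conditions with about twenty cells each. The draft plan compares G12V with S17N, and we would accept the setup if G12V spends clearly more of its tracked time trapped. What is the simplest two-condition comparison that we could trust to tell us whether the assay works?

We need two conditions that differ in KRAS activation without also differing in some other cause of trapping. Sparse labelling should limit tracking errors, and 33 ms frames will miss very brief pauses but catch longer ones. G12V is largely GTP-bound, so it is a reasonable positive.

The weaker link is assuming that inactive S17N must be mobile. It acts as a dominant negative by binding nucleotide poorly and holding on to exchange factors such as SOS. Minutes after EGF, these cells should have plenty of SOS recruited to receptor clusters, where S17N could be trapped without being active. Findings on such trapping vary from lab to lab, so that is only a risk, but it could make us reject a working assay. Even a favourable result would compare two kinds of binding rather than give us a clean baseline.

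Swapping G12V for G12D leaves that problem untouched. Comparing G12V with wild type after EGF could give little contrast, since both should be active.

Wild type with and without EGF is better, because the same protein undergoes the switch we want to report. However, it assumes that starvation turns the pathway off, and overexpressed, hyperactive EGFR may keep signalling without added ligand. Inhibiting the receptor is a cheap way to impose that low baseline.

I would therefore use wild-type Halo-KRAS throughout, comparing starved cells given an EGFR kinase inhibitor with starved, vehicle-treated cells two to five minutes after EGF. As precautions, we should confirm by RAS-GTP pulldown beforehand that these treatments change loading of the tagged protein, and image both conditions in every session, scoring trapped time per cell.

I expect more trapping with EGF, with moderate confidence because we don't know the effect size in these cells. If the increase appears in all three sessions, we can accept the setup.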